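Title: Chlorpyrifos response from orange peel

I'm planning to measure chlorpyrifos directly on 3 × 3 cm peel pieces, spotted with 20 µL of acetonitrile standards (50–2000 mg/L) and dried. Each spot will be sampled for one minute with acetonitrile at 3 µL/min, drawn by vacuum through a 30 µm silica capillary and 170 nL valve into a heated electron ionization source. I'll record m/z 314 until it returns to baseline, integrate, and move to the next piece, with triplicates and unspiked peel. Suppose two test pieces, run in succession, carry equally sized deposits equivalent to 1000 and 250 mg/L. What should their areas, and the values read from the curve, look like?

Follow the chlorpyrifos from the moment it lands, 20 µg on your first piece and 5 µg on the second. The acetonitrile evaporates, while the much less volatile pesticide stays intact and begins entering the wax. Some will escape your one-minute extraction, but the standards experience the same loss. Bias would require different recovered fractions, which is unlikely to be substantial with equal spots and similar waits before sampling.

Once redissolved, it travels through silica and a valve in a solvent that dissolves it well, then vaporises in the hot source. Could some linger into the next run? A 5% carryover from the first piece would inflate the second by 20%. However, the valve volume is replaced about every three to four seconds, and you wait for m/z 314 to return to baseline. Lingering molecules therefore form the tail of their own peak and are counted there. The next piece brings no stronger solvent to release a hidden deposit, so carryover should be minor.

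You should see the first area at about four times the second after blank subtraction, with the larger signal probably taking longer to clear. The curve should return about 1000 and 250 mg/L, within your spot-to-spot scatter, whichever you run first.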